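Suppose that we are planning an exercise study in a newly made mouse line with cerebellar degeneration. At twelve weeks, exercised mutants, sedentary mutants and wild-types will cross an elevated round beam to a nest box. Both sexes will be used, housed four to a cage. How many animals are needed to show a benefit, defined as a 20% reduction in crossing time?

The definition treats a quantity with several determinants as though it had one. When groups differ in a neglected determinant, its effect gets attributed to the property under study. Yeast that add little volume before committing to division, for example, seem to commit early, although they may simply grow slowly for the normal time.

Crossing time could likewise reflect rushing or an inability to slow down. If so, sedentary mutants might already be fast, and exercise that restored control would lengthen their crossings. We would have powered the study for the wrong change and might call a benefit harm.

Motor-impaired mice can beat controls to the finish, as BACHD Huntington's mice can while slipping more. The cause is unproven, reports are inconsistent between laboratories, and this line may behave differently. Before fixing numbers, therefore, pilot mutants and wild-types at twelve weeks, recording slips and rotarod performance with time. Prefer slips or rotarod as the primary endpoint, and redefine benefit as movement toward wild-type. For each sex, estimate the standard deviation σ and genotype gap Δ. Detecting rescue of a fraction f takes about 16σ²/(fΔ)² mice per group, for 80% power at a two-sided alpha of 0.05.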